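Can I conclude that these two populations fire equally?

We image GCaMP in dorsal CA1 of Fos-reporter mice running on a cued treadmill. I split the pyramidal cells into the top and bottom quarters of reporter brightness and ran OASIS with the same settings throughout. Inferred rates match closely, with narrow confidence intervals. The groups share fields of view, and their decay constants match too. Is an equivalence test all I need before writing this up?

No, because that would only establish equivalent inferred rates. Fos-induced CA1 pyramidal cells produce less fluorescence for the same spikes in slices, while their decay times and intrinsic electrical properties look ordinary. Your settings therefore probably miss more spikes in the top quarter, however narrow your intervals. A match suggests that those cells fire more or arrange their spikes differently.

This is only a working expectation in vivo, since support is limited to slices from young mice of one line. You can test it in your preparation:

1. Patch neighbouring induced and non-induced cells expressing your indicator in the usual way, and image known spike trains, including bursts.
2. Compute g as induced over non-induced integrated ΔF/F per spike.
3. If signal scales roughly with spike count, divide your treadmill high-to-low ratio of integrated ΔF/F per second by g. Give a range if g changes with count.
4. Add treadmill-level noise to the calibration traces, rerun OASIS, and compare the fractions of spikes recovered.

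If you can't patch, report similar inferred rates and explain why true Fos-high firing may be higher.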